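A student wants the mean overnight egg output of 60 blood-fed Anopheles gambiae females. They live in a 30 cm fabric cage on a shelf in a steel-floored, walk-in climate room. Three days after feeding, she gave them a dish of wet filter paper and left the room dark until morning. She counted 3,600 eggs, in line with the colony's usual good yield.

The usual estimate is dish eggs divided by females, and its weakness is that it ignores eggs laid elsewhere. To see when that matters, follow the eggs.

If N females lay an average of m eggs each, they produce N × m eggs. A fraction c reaches the dish, so the dish count is D = c × N × m. Rearranging gives m = D / (c × N). Simple division therefore assumes that c is close to one.

That assumption can fail when females fly loose in a large, dark cage with a reflective floor. They often lay on the metal, probably because it resembles water and the dish is hard to find. Such cages need a dim lamp aimed all night at a dish near the resting shelter.

These females, however, are enclosed in 30 cm of fabric. They are always near the dish, cannot reach the room's steel floor, and already yield well. Taking c as approximately one is reasonable, and no lamp is needed. She should report 3,600 / 60 = 60 eggs per fed female for that night.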